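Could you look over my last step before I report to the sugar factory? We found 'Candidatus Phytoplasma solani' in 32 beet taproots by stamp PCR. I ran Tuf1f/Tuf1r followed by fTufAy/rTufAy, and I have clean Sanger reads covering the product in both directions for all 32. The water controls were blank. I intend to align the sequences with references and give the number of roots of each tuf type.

Your plan is sound, and you can go ahead with the data you have.

Extra bench work becomes necessary when stamp-positive beets give little or no tuf product, in which case they are rerun with fusAF1/tufBR1 and then fusAF2/tufBR1. It is also needed when calls rest on HpaII alone, which confuses tuf-d with tuf-b. You have a readable tuf sequence from every infected root. There is therefore nothing for other primers to recover, and a TaiI digest would add no information.

1. Assemble the forward and reverse reads for each root, and settle any disagreements from the chromatograms.
2. Align the consensus sequences with tuf-a, tuf-b1, tuf-b2 and tuf-d references over the fTufAy/rTufAy region.
3. Assign each type from the positions that distinguish those references.
4. If you have stamp genotypes, list them alongside, and look again at any tuf-d paired with something other than STOL, its known partner.
5. Report the counts out of 32, stating that the standard nested PCR and sequencing typed every sample.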